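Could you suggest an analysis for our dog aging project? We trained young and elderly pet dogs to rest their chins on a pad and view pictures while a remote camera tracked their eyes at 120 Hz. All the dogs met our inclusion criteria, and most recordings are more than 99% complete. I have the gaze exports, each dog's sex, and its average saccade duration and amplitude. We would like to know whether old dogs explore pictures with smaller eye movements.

A quick comparison could mistake dogs that are harder to track for dogs that make smaller saccades. Cloudy eyes or sagging lids can interrupt the signal, and a saccade only several samples long is easily cut in two. Even 99% completeness leaves room for this if gaps cluster around movements.

Start by finding each dog's percentage of invalid samples during the pictures. Compare the age groups with a rank-sum test, and plot your outcomes against that percentage.

The central step is to fit both `outcome ~ age_group + sex` and `outcome ~ age_group + sex + percent_invalid`, with loss as a continuous number. Include it even if aging explains the gaps, since an obscured pupil says nothing about how far the eye moved. Publish both age effects and the loss slope with confidence intervals, noting whether the effect shrinks or just loses precision.

Refit without any dominant recordings, and check that young and old overlap in loss, as adjustment fails otherwise. If the difference disappears, say that you cannot disentangle it from tracking quality. A real aging effect remains possible.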